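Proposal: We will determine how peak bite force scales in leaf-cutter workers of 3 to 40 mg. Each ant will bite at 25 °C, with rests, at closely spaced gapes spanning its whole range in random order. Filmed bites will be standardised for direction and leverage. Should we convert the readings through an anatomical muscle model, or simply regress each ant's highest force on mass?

Review: Fatigue is the obvious concern, but the rests and random order deal with it. A subtler issue is that maxima are being compared across unlike subjects. When maxima are extrapolated from a common curve, any differences that the curve forbids leak into the estimates. Chemists who assume one yield plateau for every solvent condition similarly overpredict what a longer plant extraction will recover.

In leaf-cutters, the best opening angle probably shifts with size, so a shared correction can push the exponent the wrong way. That requires an unobserved peak, however, and here every ant is tested across its whole range, including its own optimum. Take the second route. Regress the log of each ant's highest standardised force on log mass, with no angle correction.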